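Anyone trimming an RNA would assume that once a fragment misfolds, shorter ones are hopeless. I read today that cutting further can restore the native fold, probably by removing leftover strands that had paired with the wrong partners. Damage, then, needn't grow with the amount taken away.

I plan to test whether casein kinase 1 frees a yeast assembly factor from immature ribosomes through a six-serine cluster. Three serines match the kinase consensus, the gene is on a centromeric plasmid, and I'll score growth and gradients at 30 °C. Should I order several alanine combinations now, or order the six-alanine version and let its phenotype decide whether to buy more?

The cheaper route lets one extreme construct speak for all the milder ones, which fails whenever additional changes cancel a defect. A partial mutant stuck on the ribosome would be my misfolded intermediate, and the full mutant my recovered short fragment. Only the pattern carries over: here the extra alanines probably weaken binding until release needs no phosphate. Recovery is good news for the RNA trimmer, but it would make me dismiss real regulation.

Because six substitutions can hide what three reveal, I'll order everything together: the consensus triple, overlapping pairs within it, the triple plus a neighbour, and all six. I'll add glutamates at the triple's positions, which should permit release, although mimics can fail. Then I'll follow up the mutant most strongly retained.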